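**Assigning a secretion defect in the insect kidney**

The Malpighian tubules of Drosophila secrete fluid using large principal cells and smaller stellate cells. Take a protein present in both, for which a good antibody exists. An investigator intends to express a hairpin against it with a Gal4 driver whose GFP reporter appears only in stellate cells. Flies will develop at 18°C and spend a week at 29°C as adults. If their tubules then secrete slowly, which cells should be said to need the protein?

Begin by staining the target protein to find which cells lose it. A reporter can understate a knockdown: in the Drosophila ovary's germarium, c587-Gal4 hairpins against piwi or Yb deplete cap cells that lack visible GFP. Cap cell Piwi falls even when flies are reared cool and warmed only as adults. That finding does not establish how a tubule driver behaves, but similar reach here would let a principal cell defect pass for a stellate cell defect.

1. For every hairpin, collect knockdown and driver-only tubules before and after the warm week. Stain and image them under identical conditions.

2. Identify cells without relying on Gal4. Principal cells have large nuclei and express Cut, whereas stellate cells have small nuclei and express Teashirt.

3. Confirm that each type stains clearly above background in controls. Otherwise a loss could be invisible, and the stain must be improved first.

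4. Compare principal cells with control principal cells, and stellate cells with control stellate cells. Normal levels can differ between types, so neighbors are a poor reference.

5. If principal cells match controls at both times while stellate cells lose the protein, accept the stellate assignment for that hairpin. If principal cells are reduced at either time, count them as affected.

6. If staining is already low before warming, examine flies carrying the hairpin without Gal4. Depletion in these flies indicates leaky expression, so replace that hairpin.

7. If principal cells are affected and the hairpin is not leaky, first try adding Gal80ts, which inhibits Gal4 at cool temperatures. Restain at both times to learn whether it spares them.

8. If both types remain depleted, try a more selective driver and put it through the same staining.

Until the two types are separated, report that normal secretion requires the protein in stellate cells, principal cells or both.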